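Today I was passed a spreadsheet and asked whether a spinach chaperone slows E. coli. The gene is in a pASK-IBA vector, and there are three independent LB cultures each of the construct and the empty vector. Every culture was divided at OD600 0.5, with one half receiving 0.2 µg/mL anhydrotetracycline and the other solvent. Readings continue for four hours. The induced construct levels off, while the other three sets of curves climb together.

Could the vector be responsible? That is a risk when anhydrotetracycline goes in at inoculation, because it can then slow cells carrying even an empty tet vector and obscure the protein's effect. These cultures were induced at 0.5, however, and the empty vector grew equally well with and without inducer. The ordinary reading holds, and nothing needs rerunning. I'll calculate the doublings each culture lost on induction and compare construct with empty vector. If the replicates bear out the plot, I'll report that expressing the chaperone inhibits growth.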